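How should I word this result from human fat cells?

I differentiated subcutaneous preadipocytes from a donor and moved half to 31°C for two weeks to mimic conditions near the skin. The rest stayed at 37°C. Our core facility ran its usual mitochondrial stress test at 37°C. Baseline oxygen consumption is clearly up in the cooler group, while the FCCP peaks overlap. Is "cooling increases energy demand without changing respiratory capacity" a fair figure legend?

That goes beyond your data. In mouse adipocytes adapted to 31°C, testing at 37°C can erase a real lead in FCCP response while preserving the elevated baseline. Whether human cells do this needs checking.

Ask the core to run both groups at each temperature, 31°C and 37°C, and compare background-subtracted, DNA-normalized peaks within each run. A lead confined to 31°C would mean the warmer test obscured it. Meanwhile, write: "Basal respiration increased. Maximal respiration was similar at 37°C, a condition that may mask an increase, so capacity and reserve remain undetermined."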